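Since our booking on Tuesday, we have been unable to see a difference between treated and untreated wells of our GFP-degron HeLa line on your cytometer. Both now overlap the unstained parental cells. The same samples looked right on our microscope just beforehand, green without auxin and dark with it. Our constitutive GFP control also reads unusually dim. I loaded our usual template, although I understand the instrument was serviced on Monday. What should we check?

This is most likely a problem with our cytometer's GFP detection following Monday's service. Your microscope check shows that the degron works, and the dim constitutive control points to the instrument or its settings, so there is no reason to remake any cells.

Please check the template first, because servicing can reset the configuration or change the voltage needed. Confirm that you are recording the 488 nm laser's green detector, usually labelled FITC or B530, and compare its voltage or gain with a good file from before Monday. Turn compensation off, then run parental and constitutive GFP cells, adjusting until the parental peak sits clearly above the bottom of the axis. If your usual separation returns, save a fresh template. A degron fusion is often much dimmer than constitutive GFP, so lost sensitivity can hide it completely.

If they remain close, the next suspect is a filter that was swapped or poorly reseated. We should check that the bandpass, typically 530/30 or 525/40, and its dichroic mirror are in the right slots. After that come blue laser power, alignment and, where applicable, laser delay, which are also for us to check.

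The quickest way to separate these is for us to run QC beads and compare them with the pre-service record. Normal beads at the old settings point to your template. A weak green channel alone suggests its filter or detector, while weak or broad peaks across the blue laser's channels suggest the laser, alignment or flow cell, and may need the engineer back.

Please send us one good file and one from Tuesday, and bring parental, constitutive GFP, untreated and treated cells for a short test. Bring them live, as alcohol fixation can destroy GFP fluorescence. Until this is resolved, use another cytometer or quantify by microscopy, and plan to repeat the affected runs, since reanalysis cannot recover signal that wasn't collected.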